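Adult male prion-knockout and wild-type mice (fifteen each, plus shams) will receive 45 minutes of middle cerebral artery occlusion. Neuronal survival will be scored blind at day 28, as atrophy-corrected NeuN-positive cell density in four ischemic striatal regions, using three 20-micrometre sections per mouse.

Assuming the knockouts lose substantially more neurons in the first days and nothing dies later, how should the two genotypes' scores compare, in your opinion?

Let's start with what we count on day 28: the neurons that survived, plus any that have arrived since. By assumption, the knockouts have substantially fewer survivors and nothing dies later, so something would have to refill or conceal that deficit for the scores to converge.

We might wonder about new neurons. Stroke draws neuroblasts from the subventricular zone into the striatum, and those that mature express NeuN, so our stain cannot tell them from survivors. A larger injury might even recruit more. But most of these cells die or remain immature, and replacement by four weeks is roughly a percent or less of the neurons lost. If the genotypes differed by, say, twenty percent of the original population, we would need the knockouts to regenerate that much more than the wild types. The likely contribution is at least an order of magnitude too small.

Then we have shrinkage. As dead tissue is cleared, the survivors pack closer together, which could hide much of the loss in a raw density. Our score is corrected for atrophy, though, so any remaining distortion should be modest beside a substantial difference.

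Finally, could we hit a floor? If all four regions lay in completely destroyed core, both groups would score near zero. However, 45 minutes of occlusion commonly leaves partial neuronal survival across the striatum, so four regions placed at fixed anatomical positions should retain room for a difference.

We should therefore expect the knockouts to have clearly lower atrophy-corrected NeuN-positive density than the wild types, with both below their shams. The early loss will still be visible at day 28, and we can reasonably read the gap as poorer neuronal survival in the knockouts.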